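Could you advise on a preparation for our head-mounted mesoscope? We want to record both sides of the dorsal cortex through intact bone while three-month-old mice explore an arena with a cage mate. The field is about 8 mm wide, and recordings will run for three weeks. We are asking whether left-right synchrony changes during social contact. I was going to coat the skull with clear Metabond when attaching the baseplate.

Keep Metabond outside the field. Like cyanoacrylate, it sets on its own and can permanently trap defects that hide cortex. Cover the field with NOA61 optical adhesive, which remains workable until UV exposure. Apply a central drop, lay on a coverslip, fill the gaps and chase out every bubble under magnification. Then shield the eyes and cure until solid.

Don't pretreat, because urea/detergent clarity usually fades and EDTA makes no measurable difference to vessel visibility. Outcomes vary among labs, so pilot this with your mesoscope, checking weekly for patches and haze.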